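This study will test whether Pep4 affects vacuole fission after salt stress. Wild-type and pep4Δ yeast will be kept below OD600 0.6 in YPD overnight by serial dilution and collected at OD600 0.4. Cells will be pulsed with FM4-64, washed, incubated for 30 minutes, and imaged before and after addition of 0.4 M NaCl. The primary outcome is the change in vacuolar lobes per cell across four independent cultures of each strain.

Collection at OD600 0.4 after sustained dilution means that both strains will be in log phase when stained. Slow FM4-64 delivery is a concern in early stationary phase, when wild type needs a chase of about 3 hours and pep4Δ cells often remain partly labelled even then. Our cultures will not approach that stage, so the standard 30-minute chase will be used for both genotypes, in fresh YPD at 30 °C.

The images taken before salt addition will provide the ordinary check that red rims correspond to vacuoles in transmitted light. We will then image each sample at the same interval after salt addition, with identical acquisition settings.

A scorer blind to genotype will count lobes through each stack. For every culture, we will subtract the mean count before treatment from the mean count afterwards. These changes will be compared between strains, with the culture as the unit of replication, and reported with a confidence interval. An increase in labelled lobes will be interpreted as vacuole fission.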